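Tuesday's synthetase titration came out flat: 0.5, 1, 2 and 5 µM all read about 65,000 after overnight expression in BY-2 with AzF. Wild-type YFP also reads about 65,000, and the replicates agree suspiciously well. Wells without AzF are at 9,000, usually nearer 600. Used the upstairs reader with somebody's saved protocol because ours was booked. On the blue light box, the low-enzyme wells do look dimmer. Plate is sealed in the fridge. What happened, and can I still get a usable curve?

The detector almost certainly saturated. A 16-bit reader tops out at 65,535, which explains why every bright well gives the same number. Your no-AzF wells are 15 times higher than usual, consistent with excessive gain in the borrowed protocol. On that scaling, anything above roughly 4,400 on your usual reader would hit the ceiling.

Tuesday's clipped values cannot be recovered, but the plate should still give a usable curve. Mature YFP generally keeps for days when cold and dark, and the dimmer low-enzyme wells suggest there is a real trend.

- Let the plate reach room temperature while sealed, mix gently, spin briefly, and check for condensation, bubbles and evaporated edge wells.
- Use your own reader and usual protocol if possible. Upstairs, set the gain so the brightest well, probably wild-type YFP, reads 70 to 80% of full scale, and keep it fixed across the plate.
- Check the rest of the protocol, including plate type and top or bottom reading. Excitation near 500 nm and emission near 540 nm suit YFP, provided the bandwidths do not overlap.
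- Read again at a lower gain. The blank-subtracted ratios between wells should agree. If the signal still clips, dilute aliquots of every well tenfold in buffer at about pH 8.

Subtract a lysate-only blank if you have one, and plot each concentration as a percentage of wild type from the same read. The no-AzF wells should return to their usual fraction of wild type. If they remain high, you also have real background, so check for AzF carryover with fresh reagents.

If the curve rises and then levels off at 2 to 5 µM with the reader in range, that is a real plateau. You only need to repeat the experiment if wells have dried or 0.5 µM is already near the maximum, in which case add 0, 0.1 and 0.25 µM. Keep AzF in the zero-enzyme well and judge your enzyme by the increase over it, since BY-2 can incorporate AzF with the E. coli tyrosyl suppressor tRNA alone, probably through a host synthetase. Save your own copy of the protocol upstairs for next time.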